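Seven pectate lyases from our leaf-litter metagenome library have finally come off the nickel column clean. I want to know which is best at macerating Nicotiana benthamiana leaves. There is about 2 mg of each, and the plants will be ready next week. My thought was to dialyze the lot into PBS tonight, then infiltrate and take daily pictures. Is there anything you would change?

Postpone tonight's dialysis until you know what pH each protein prefers. Even related lyases can peak five units apart, and a potent one may merely yellow a leaf in PBS. Phosphate also precipitates the calcium they need.

Desalt a little of each. Add 10 µL to 190 µL of 0.2% polygalacturonate and 0.1 mM calcium chloride in 50 mM acetate, MES, Tris or glycine, overlapping the buffers over pH 3.8 to 10. Read 235 nm against blanks and find where absorbance climbs fastest.

Now give each protein its own dialysis at that pH, backing off if it proves unstable, and save the outside liquid. Clear the samples by spinning, verify concentration and activity, and match them at 0.3 mg/mL with the same calcium. Infiltrate each beside its saved liquid, so that buffer burn is not credited to the enzyme, and include an inactivated sample.

Feel for softening as well as taking pictures, starting five hours in and continuing daily for a week. Retest apparent failures for activity, and list each result with its pH.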